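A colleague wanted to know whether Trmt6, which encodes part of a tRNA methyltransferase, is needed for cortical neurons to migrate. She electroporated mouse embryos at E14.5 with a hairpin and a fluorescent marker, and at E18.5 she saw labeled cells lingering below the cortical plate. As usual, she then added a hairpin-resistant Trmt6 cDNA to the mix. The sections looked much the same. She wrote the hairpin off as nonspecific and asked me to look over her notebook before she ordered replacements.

Her experiment cannot yet condemn the hairpin. TRMT6 works in an obligate complex with the catalytic subunit TRMT61A, and she supplied only TRMT6. Although the hairpin never targeted the partner, the neurons may have too little of it to stabilize protein made from a plasmid. Unpaired subunits can aggregate, leaving a perfectly specific defect uncorrected. The condition she most needs is resistant Trmt6 together with Trmt61a.

I suggested this order of work.

1. Express TRMT6 in cultured cells with and without TRMT61A, and blot both total and soluble protein. Better solubility with the partner warns that a lone cDNA may fail.
2. Electroporate a non-targeting control and four hairpin groups, receiving empty vector, resistant Trmt6, Trmt61a, or both cDNAs. Choose promoters that are active in the same neurons at the same stage.
3. Express Trmt61a and the pair without the hairpin, in case overexpression itself displaces cells.
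4. Vary the Trmt6 concentration with the partner present, and keep the lowest that rescues fully. Use small steps, since a modest shortfall can leave rescue incomplete.
5. Keep scoring at E18.5, because delayed neurons may catch up after birth. Compare every rescue group with both knockdown and control.
6. Knock down Trmt61a separately and look for a similar defect.

If the pair restores positioning and neither cDNA does so alone, she has support for a specific, partner-dependent effect. She can then substitute inactive TRMT61A to ask whether catalysis matters. Any TRMT6 variants come after that, with the partner present and protein levels matched. Their solubility and activity need separate assays, because forced co-expression can conceal instability.

The evidence for this kind of rescue failure is narrow, and the mechanism in neurons is inferred. Her complex may behave differently, which the four hairpin groups will help her find out.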